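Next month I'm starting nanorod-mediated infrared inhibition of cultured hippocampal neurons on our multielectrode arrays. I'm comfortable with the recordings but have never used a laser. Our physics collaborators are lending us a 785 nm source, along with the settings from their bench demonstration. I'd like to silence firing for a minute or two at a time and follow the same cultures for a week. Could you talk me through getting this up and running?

Start with your laser safety officer, since this source is probably Class 3B or 4 and 785 nm looks deceptively dim. Arrange training, rated goggles and an interlocked enclosure, and have your collaborators help align it.

Their demonstration settings could cook neurons, so measure power at the sample and divide by spot area, covering the whole electrode field. Use CTAB-free, amine-PEG nanorods peaking near 785 nm. Try 10 µg/mL overnight on cultures two to three weeks old, then rinse with conditioned medium. If inhibition fades over the week, immobilising rods on the array before plating is more stable.

Begin with ten-second exposures at 1 mW/mm² or a tenth of their irradiance, whichever is lower, stepping towards 15 mW/mm², and extend the lowest effective setting to two minutes. Allow five minutes between trials, and back off if firing doesn't recover. First check full-length exposures on a spare rod-coated array, ideally using calibrated pipette resistance to measure surface temperature. Aim to stay below about 41 °C, and ramp the power, because abrupt heating can excite neurons.

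Do these checks at 37 °C, where there is much less room for heating than on the bench. Set your power ceiling on spare rod-free cultures, checking firing and survival next day, since a small rise in medium temperature doesn't guarantee safety.

Include laser-only and rod-only cultures, plus a cell-free array to reveal light artefacts. For the week, use gas-permeable membrane lids against evaporation, keep temperature and CO2 steady, and record baselines before feeding. Finish with a live/dead stain.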